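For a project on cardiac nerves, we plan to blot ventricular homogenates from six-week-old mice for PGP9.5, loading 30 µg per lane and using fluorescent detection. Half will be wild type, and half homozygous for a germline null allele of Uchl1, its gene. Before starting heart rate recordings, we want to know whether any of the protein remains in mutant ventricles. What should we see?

A supposedly neuronal protein measured in whole tissue makes me pause, because such markers often turn up in other cells, whose contribution then gets credited to nerves. That happens here. Cardiomyocytes supply most of the PGP9.5 in healthy mouse myocardium, which is why this blot can't tell anyone how well a heart is innervated.

But the error arises only when you assign the band to a cell type. You are asking whether the protein is present at all, and a germline null removes it from muscle and nerve alike. However the wild-type signal divides between them, your answer is the same.

Expect a band near 25 kDa in wild types and none in mutants. Run the genotypes side by side as planned and, if that is what appears, report ventricular UCHL1 as undetectable in the mutants.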